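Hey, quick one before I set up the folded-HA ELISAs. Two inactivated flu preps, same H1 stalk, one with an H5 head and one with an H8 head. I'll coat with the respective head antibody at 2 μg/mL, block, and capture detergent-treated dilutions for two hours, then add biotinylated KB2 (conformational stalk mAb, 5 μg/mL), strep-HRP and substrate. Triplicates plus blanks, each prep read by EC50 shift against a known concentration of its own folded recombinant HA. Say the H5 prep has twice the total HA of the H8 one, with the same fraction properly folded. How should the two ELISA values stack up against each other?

To give a signal, an HA molecule has to be caught by its head and carry a stalk folded well enough for KB2 to bind. The position of each dilution curve therefore tracks the concentration of folded HA, which is total HA multiplied by the folded fraction. With twice the total and the same fraction, the H5 prep has twice as much of what you're detecting.

Could KB2's own binding preferences skew that ratio? Your preps have the same H1 stalk, so it sees the same epitope in both. The different heads might change access to it a little, and the two capture antibodies probably differ in affinity, but each prep is read against its own folded recombinant HA with the same antibody pair. Those effects apply to sample and standard alike and divide out. To distort the comparison, KB2 would have to favour the folded viral protein over its matching standard more for one construct than for the other, and nothing here suggests that. Another conformational stalk antibody might shift the raw curves, but it should give much the same ratio.

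The numbers to compare are the calibrated concentrations, since raw absorbances and EC50s still include the differences in capture. For each prep, multiply the standard's starting concentration by the sample's dilution factor at half-maximal signal, then divide by the standard's dilution factor at that point. As an illustration, if both standards start at 10 μg/mL and the H8 prep needs three times as much dilution as its standard, it contains 30 μg/mL of folded HA. The H5 prep would then need about six times as much dilution as its own standard, giving 60 μg/mL.

So, within normal replicate scatter, the H5 prep's ELISA value should be about twice the H8 prep's.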